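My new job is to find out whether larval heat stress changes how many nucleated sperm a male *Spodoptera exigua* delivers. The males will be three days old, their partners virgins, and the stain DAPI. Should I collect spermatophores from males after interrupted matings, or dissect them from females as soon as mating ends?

I'd be judging one animal from a sample formed inside another, which misleads if the second can add to what is measured. That matters for protein lists, where female secretions may be counted as male. Separation at five minutes helps there, because he finishes the spermatophore alone, although cleavage still occurs, apparently by his own proteases.

But I'm counting sperm. Her secretions may well coat my sample, yet a virgin has no sperm to add, so every one that I count is his. I'll let the matings finish, dissect straight away, open each spermatophore into a fixed volume of saline and count the stained bundles, in which the nucleated sperm are still packed at this stage.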